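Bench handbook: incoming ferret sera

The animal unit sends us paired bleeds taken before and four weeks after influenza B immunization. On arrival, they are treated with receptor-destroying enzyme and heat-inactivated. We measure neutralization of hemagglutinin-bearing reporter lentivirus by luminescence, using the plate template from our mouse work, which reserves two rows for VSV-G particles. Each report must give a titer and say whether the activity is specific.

1. Put RdPro, a modified RD114 envelope, in the control rows. Either envelope suits mice, but ferret sera can inhibit VSV-G nonspecifically despite both treatments, making good samples appear faulty.
2. First test both envelopes with several bleed pairs at every dilution, especially the strongest, using our usual cells, backbone, and treatment. The supporting evidence is limited, so RdPro also needs checking.
3. Compute 100 × (serum signal − background) / (no-serum signal − background) for each virus, so that one cannot distort another.
4. Approve a control that remains near 100%, within no-serum scatter and without a dose trend. Set pass criteria afterward, so that they reflect observed behavior.
5. Keep the titer when VSV-G is the only control that drops and pre-immune serum spares the target, because that effect is probably confined to VSV-G.
6. Investigate toxicity or general inhibition if both controls drop, and residual inhibitors or earlier exposure if pre-immune serum blocks the target. These can mimic a vaccine response.
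7. Revalidate after changing serum source or treatment, since inhibition may differ.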